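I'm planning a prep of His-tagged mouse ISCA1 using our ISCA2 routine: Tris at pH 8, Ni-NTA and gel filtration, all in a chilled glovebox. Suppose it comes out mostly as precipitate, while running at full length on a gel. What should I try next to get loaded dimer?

Best answer: A full-length band would make proteolysis, the usual suspect, unlikely. Look instead at the fact that the method is inherited from a relative. Related proteins can have different tolerances, and the step regarded as protective is usually the last that anyone varies.

Here that is the glovebox. ISCA2 is happy there, whereas ISCA1 can precipitate anaerobically and yet purify in air with its [2Fe–2S] sites nearly full. You could end up discarding a usable construct. The reason is unknown, other buffers might prevent it, and labs don't all find the same, so test it yourself.

Divide one pellet between the box and the open bench, keeping both cold and the buffers unchanged. Start with the UV-visible spectra, as iron content can hide a cluster altered by air. Matching spectra let you choose on recovery of soluble, loaded protein. Differing spectra mean staying anaerobic and working on the buffer. If the box leaves nothing to compare, check the cluster type by Mössbauer spectroscopy of induced and uninduced ⁵⁷Fe-labelled cells. Keep any later transfer assays anaerobic.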